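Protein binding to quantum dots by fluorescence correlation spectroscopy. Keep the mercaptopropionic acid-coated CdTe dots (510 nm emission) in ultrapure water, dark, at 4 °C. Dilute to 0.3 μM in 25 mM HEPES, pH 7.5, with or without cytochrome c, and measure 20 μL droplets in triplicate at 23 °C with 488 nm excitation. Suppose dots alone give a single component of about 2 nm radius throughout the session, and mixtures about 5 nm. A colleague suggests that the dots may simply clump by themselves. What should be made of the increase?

I start from what correlation spectroscopy assumes. It works most simply for dyes that stay dispersed and keep a steady brightness while crossing the focus, and these dots are guaranteed to do neither. Their thiol coat can oxidize or desorb, and dilution into buffer can weaken the repulsion keeping them apart, so the colleague's suggestion is reasonable.

How much clumping would it take? Going from 2 to 5 nm means roughly fifteen times the hydrodynamic volume, so clusters of around ten dots would have to dominate the signal. But the dots alone come from the same stock and experience the same dilution, buffer, droplets and illumination, and they remain a single 2 nm component throughout. Because each species contributes according to its brightness squared, that control is particularly sensitive to bright clumps. I can dismiss spontaneous aggregation as the explanation.

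Next I wonder about brightness, since the dots blink and cytochrome c can quench them. Blinking can distort a fitted diffusion time, but the control gives a sensible size for these dots, and a change in blinking alone is unlikely to mimic a 2.5-fold slowing. Quenching would give bound dots less weight, tending to understate binding.

That leaves the question of what the protein builds. Cytochrome c is positively charged and roughly 3 nm across, so a layer around a negative 2 nm dot would give about 5 nm. It could also bridge a few dots, which the radius alone cannot exclude, but that would still be a result of binding.

I would read the increase as cytochrome c binding to the dots, most likely as a coat of several proteins, and point the colleague to the stable dots-only control. If the exact structure matters, a protein titration that levels off near 5 nm, without large bursts in the intensity trace, would support a single layer.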